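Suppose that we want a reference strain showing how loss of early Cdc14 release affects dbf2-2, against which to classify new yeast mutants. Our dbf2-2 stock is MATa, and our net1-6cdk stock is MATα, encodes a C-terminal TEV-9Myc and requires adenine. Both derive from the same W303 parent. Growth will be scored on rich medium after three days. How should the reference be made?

Mixed strain backgrounds are the usual worry, but these stocks share a parent. More important is that a protein altered in two ways would represent just one of those alterations. An appendage can block contacts or add new ones, making a defect look larger or smaller. In frog eggs, for example, even a small tag on the end of a light-driven pump can abolish its current.

Here the appendage is TEV-9Myc, and its effect has to be learned by experiment. Tagged net1-6cdk reportedly worsens dbf2-2, whereas the untagged allele suppresses it, for unknown reasons. The reference could therefore point the wrong way, and new mutants would be misclassified.

Rebuild the allele before crossing, since a tagged wild type cannot expose an effect that needs both tag and substitutions. Amplify the mutated region without the tag, and use it to replace a counterselectable cassette at the native locus. Sequence the whole gene, confirming all six sites and the native stop codon. Then cross to dbf2-2, germinate at 23°C, and spot several double mutants beside single-mutant siblings, below and above their growth limit.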